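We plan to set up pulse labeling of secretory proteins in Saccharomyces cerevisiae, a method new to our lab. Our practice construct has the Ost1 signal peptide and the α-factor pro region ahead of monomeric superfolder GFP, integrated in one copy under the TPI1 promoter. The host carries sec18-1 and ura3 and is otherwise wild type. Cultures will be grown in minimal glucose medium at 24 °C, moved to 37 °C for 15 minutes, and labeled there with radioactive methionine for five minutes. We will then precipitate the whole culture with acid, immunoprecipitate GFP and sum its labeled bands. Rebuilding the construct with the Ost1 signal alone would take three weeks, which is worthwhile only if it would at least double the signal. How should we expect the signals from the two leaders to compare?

Which differences between the leaders could this measurement actually see? You precipitate cells and medium together, so GFP counts wherever it is. After 15 minutes at 37 °C, sec18-1 should also keep new protein from reaching the Golgi or being destroyed in the vacuole. A twofold difference would have to come from synthesis, label content, very rapid degradation or recovery.

Synthesis should be similar, since the promoter, copy number and start of the coding region are shared. The pro region contains no methionine, so each molecule carries the same label. ER quality control might favor one protein, but it would need to destroy half of the hybrid within a few minutes, which is unlikely for a well-folding GFP. Glycans on the pro region may split the product into several bands, but you are summing them, and the antibody recognizes the same GFP.

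I expect about equal signals and am fairly confident that Ost1 alone would not double yours. Keep the present construct and save the three weeks. Secreted yield is a separate question, on which results vary between labs, so compare the leaders directly if that later becomes your goal.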